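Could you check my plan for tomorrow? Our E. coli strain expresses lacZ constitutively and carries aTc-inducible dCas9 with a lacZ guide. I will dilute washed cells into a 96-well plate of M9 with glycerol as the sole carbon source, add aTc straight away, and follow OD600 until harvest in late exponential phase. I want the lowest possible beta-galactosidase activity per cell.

Go ahead and add aTc at inoculation. Delaying induction can help when the repressed gene is needed to use the only carbon source, possibly because weakly repressed cells otherwise take over as growth begins. Your cells are growing on glycerol, which they use without LacZ, so escaping repression gives them no better access to food. Starting immediately also allows the most doublings to dilute existing enzyme. Give a non-targeting strain the same dose, harvest both at similar density, and compare their activities after dividing by blank-corrected OD600.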